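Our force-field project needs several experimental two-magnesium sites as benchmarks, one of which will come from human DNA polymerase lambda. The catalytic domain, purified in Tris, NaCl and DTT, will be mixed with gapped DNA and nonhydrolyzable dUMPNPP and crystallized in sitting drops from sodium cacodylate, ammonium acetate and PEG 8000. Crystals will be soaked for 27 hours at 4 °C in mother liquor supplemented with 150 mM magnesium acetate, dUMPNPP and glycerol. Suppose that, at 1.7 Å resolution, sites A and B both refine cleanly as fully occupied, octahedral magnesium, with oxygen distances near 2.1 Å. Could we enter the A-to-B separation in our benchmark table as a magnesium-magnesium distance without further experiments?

Your main identification problem is sodium, which has the same number of electrons as magnesium in its ionic form and can occupy site A in polymerase crystals. You supply it through both NaCl and cacodylate, so full occupancy and clean density would not settle the matter alone. Geometry discriminates much better. Sodium prefers oxygen distances around 2.4 Å and often has irregular coordination at this site, whereas you would have two octahedra near 2.1 Å. At 1.7 Å resolution, that difference comfortably exceeds the coordinate error for well-ordered atoms, and restraints forcing the wrong distances should leave residual density.

The soak chemistry agrees with that assignment. A strong chelator could lower free magnesium enough to deplete the weaker A site, but acetate binds it only weakly, and cacodylate, PEG and glycerol will not sequester much. Nucleotide at ordinary concentrations takes up only a small share of 150 mM. Twenty-seven hours is ample for diffusion, even in the cold. You have added no heavier metal, and substantial contamination would show as excess density, while water or ammonium would sit much farther from the ligands.

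I also considered whether you might be measuring a mixture of reaction states. The imido bridge of dUMPNPP blocks incorporation, and two clean, fully occupied sites argue against such averaging. The analogue and crystal environment may influence the separation slightly, but they define the complex you are benchmarking and do not put the identity of its metals in doubt.

Yes, you can enter the A-to-B separation as a magnesium-magnesium distance for this dUMPNPP complex without further experiments. With the refinement you describe, I would be very confident in that assignment.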